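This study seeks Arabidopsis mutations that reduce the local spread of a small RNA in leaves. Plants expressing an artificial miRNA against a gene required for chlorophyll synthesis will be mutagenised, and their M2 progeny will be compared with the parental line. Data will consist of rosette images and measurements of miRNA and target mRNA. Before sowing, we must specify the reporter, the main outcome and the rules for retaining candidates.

Bleaching records RNA arrival by every available route, so the source tissue determines which defects are visible. Vein halos from SUC2 include phloem delivery through primary plasmodesmata and can survive defects in secondary ones. We will therefore use epidermal ATML1 expression, which makes bleaching depend on secondary plasmodesmata leading into mesophyll.

**Main outcome.** We will divide chlorotic area by total rosette area and compare it with that of parents grown alongside. Partial regreening across the blade qualifies a candidate.

**Retention.** Reduced miRNA abundance alone will not exclude anyone's candidate, because it can coexist with impaired movement. We will calculate R = mesophyll miRNA / epidermal miRNA. An R below the parent's supports a movement defect. Hemizygous reporter plants will control for dose.

**Confirmation.** AGO1 loading must be unchanged. Ideally, target mRNA will remain at parental levels in epidermis and rise in whole leaves. Normal graft transmission will not disqualify a line.

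**Interpretation.** Hits may affect general trafficking, which we will test by carboxyfluorescein movement across the leaf. Experience with this design is too limited to predict its yield.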